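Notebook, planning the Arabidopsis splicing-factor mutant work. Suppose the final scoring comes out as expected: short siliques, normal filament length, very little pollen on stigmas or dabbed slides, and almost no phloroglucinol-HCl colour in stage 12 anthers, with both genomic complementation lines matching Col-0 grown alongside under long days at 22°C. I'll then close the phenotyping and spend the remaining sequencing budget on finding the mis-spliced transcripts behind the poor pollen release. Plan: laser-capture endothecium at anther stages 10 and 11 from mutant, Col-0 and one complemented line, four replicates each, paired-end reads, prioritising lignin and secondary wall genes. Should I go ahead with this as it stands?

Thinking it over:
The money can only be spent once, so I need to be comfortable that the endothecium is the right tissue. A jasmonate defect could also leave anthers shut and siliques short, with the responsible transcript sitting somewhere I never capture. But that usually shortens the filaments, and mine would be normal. Would I actually have shown that the anthers are shut, though? Stigmas and dabbed slides only count what comes out, and an open anther full of aborted grains would leave them just as bare.

The case for the endothecium then rests on the stain. Phloroglucinol mainly detects coniferaldehyde residues, so a wall with altered lignin could be almost colourless and still do its job. Rescue in both lines ties the colour and the low fertility to the same gene, but a splicing factor could affect wall chemistry and pollen survival through quite separate transcripts. None of this establishes failed dehiscence, and all twenty-four libraries could come from a tissue that has nothing to do with the shortage of pollen.

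I won't close the phenotyping yet. I'll first apply Alexander stain to intact mutant and Col-0 anthers to see whether there is pollen to release, and section stages 11 to 13 to see whether they open on time. Only filled grains held in anthers that open late or never would justify the capture as planned. Collapsed grains in normally opening anthers would mean pollen abortion, and the budget should then go to the developing pollen and tapetum, just before the defect appears.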